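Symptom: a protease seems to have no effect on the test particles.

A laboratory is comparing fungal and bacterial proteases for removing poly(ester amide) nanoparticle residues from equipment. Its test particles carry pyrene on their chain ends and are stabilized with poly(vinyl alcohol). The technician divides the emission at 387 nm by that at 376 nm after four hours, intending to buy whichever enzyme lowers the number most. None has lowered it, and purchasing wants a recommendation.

Score the enzymes by how soon they drive the ratio up to its maximum. Waiting for a drop assumes that the label starts somewhere nonpolar. In this material it reports water-like surroundings from the outset, near 0.61, and hydrolysis lifts the value by roughly a tenth.

First record untreated particles with 339 nm excitation. Hydrolyse a portion in 2 mM NaOH at 37 °C for 24 hours to establish the direction and available range, probably up to 0.67–0.69. Then start each digestion with the same particle concentration, making sure that the enzyme preparation causes no instant shift. Hold the reading temperature constant and collect spectra minutes apart, spacing them out later. Subtract the starting ratio, and count only increases that an enzyme-free sample lacks.

A single four-hour reading can mislead because the curve may turn downward, possibly as fragments aggregate. A fast enzyme past its maximum can then resemble a slow one still climbing.

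Other proteases may not give the peak seen with proteinase K, so inspect each whole curve. Check residue removal by light scattering, since particles remain at the maximum.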